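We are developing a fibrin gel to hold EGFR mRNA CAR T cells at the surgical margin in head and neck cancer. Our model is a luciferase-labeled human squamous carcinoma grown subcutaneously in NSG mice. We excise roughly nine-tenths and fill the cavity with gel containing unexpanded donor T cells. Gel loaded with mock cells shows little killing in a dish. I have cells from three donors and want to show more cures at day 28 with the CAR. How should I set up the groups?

Build the experiment around the first eight days. By day 28, unexpanded human T cells delivered onto so little tumor may clear about 80–100% of cases without any CAR. The reason is unsettled, although alloreactivity and very high local effector-to-target ratios are plausible. That clearance usually starts as transient CAR expression fades, so early measurements offer the best chance of separating the two.

First, declare early tumor burden your primary outcome. Acquire images after excision and on days 2, 4, 6 and 8. Subtract each mouse's baseline log signal from its later values, and compare CAR with mock within each donor. Report cures as secondary.

Second, pilot all three donors. Measure how long the CAR persists, when mock-treated tumors begin regressing, and the standard deviation σ of the log change. Then fix your window. My expectations come from scant glioblastoma evidence, with timing established only for two doses of expanded cells, so your single gel application needs checking.

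Third, allow 16(σ/Δ)² + 1 mice per group to detect a difference Δ with 80% power at two-sided 5% significance. If σ were 0.6 logs and Δ were one log, you would need seven. Cure rates p₁ and p₂ would require 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)². With mock planned at 85%, even 95% CAR cures would demand about 140 per group.

Fourth, think about growing the cells for five days before loading. Background cures may fall to around half, and graft-versus-host disease should be less troublesome.

Fifth, enroll by a postoperative signal cutoff. Remission is achievable after about 90% removal, but expect progression nearer 75%.

Finally, run gels containing saline, mock cells, irrelevant-CAR cells and EGFR CAR cells. Claim targeting only if the last group pulls away early from both other cell groups.

Do not reuse these background rates for intravenous dosing, bulky disease or mice with intact immunity.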